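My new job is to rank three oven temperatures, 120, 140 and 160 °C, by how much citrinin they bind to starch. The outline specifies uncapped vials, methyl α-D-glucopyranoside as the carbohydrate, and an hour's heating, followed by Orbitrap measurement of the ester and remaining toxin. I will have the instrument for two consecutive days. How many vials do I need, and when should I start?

Before counting vials, I notice that none would contain the material I am supposed to report on. Replication reduces scatter, but if a model behaves differently from its original, every replicate repeats the difference. With the glucoside representing starch, I could get nearly empty ester traces, fall back on toxin loss, and deliver a precise ranking of degradation labelled as binding.

That is a real risk with citrinin. Methyl glucoside uses it up, for reasons still unexplained, and leaves scarcely any identifiable conjugate. I need real starch, so the timetable needs a digestion.

Three reaction vials, three starch-only controls and three citrinin-only controls at each temperature make 27. Two days before my booking, I will mix 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin per reaction, and evaporate overnight. Next day I will heat, add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes. Acetonitrile precipitation, centrifugation and dilution follow.

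Since the intact ester barely registers, my processing method will extract the products lacking both water and CO₂: m/z 369.154, 531.207 and, tentatively, 693.260. I will base a semiquantitative ranking on those peaks.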